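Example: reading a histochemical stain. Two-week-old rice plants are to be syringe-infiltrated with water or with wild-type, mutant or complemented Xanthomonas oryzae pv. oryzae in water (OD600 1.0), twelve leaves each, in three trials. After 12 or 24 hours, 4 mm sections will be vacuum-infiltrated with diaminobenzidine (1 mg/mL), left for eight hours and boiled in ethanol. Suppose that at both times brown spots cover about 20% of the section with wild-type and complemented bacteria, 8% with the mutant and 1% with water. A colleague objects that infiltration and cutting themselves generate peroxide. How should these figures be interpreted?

Let's follow the peroxide from the leaf to the number. It can come from the plant's response to bacteria, from the syringe wound, or later from cutting and vacuum treatment. Some is destroyed by plant and bacterial scavenging enzymes, and some is used by peroxidases to turn diaminobenzidine into an insoluble brown polymer. Boiling ethanol removes chlorophyll and unreacted reagent but leaves that polymer in place. We therefore measure the area where enough peroxide was available during the eight hours of staining.

Now we can size up our colleague's objection. The water leaves were infiltrated, cut, evacuated and boiled in the same way, and they give 1%. Injury would have to supply about eight times that to explain the mutant, and twenty times to explain the wild type. Even subtracting it, we have 19 points against 7. Wounding might amplify a response to bacteria, but all strains receive the same wounds, so the difference would still depend on the strain.

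Could we be losing signal selectively with the mutant? Reagent entry and clearing should be similar in identically handled 4 mm sections, so these are unlikely to explain a 2.5-fold gap. Fewer bacteria or greater scavenging could contribute, but those would be ways in which the mutation acts. The matched, dense inocula and the same gap at 12 and 24 hours argue against a gradually developing growth difference, and viable counts would settle that if we wanted to claim a direct effect on elicitation.

We can read the figures as they stand. The bacteria induce peroxide accumulation well above the handling background, the mutant induces substantially less, and complementation ties the difference to the disrupted gene. Injury alone accounts for about one percentage point. We should report the result as stained area, since 20% against 8% need not mean 2.5 times the peroxide concentration.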